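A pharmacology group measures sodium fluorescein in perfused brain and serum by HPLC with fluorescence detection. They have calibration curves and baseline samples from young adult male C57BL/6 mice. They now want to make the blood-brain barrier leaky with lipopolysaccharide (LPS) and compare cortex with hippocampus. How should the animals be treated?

Start with what produces a peak. After perfusion, brain fluorescein reflects both permeability and circulating tracer. Dividing out the latter gives uptake (µL/g): fluorescein per gram of tissue over fluorescein per microliter of serum.

A useful measurement therefore requires increased permeability in a surviving mouse. With one injection, dose controls both conditions, and they may never overlap. An evening 3 mg/kg barely increases leak, while 5 mg/kg can kill. Changing detectors cannot separate those limits.

It follows that something besides dose size must change, and the number of injections is available. Give 2 mg/kg of O55:B5 LPS intraperitoneally one hour after lights-off on two consecutive days, under a 12-hour light/dark cycle. Inject fluorescein 24 hours after the second dose. After 45 minutes, anesthetize, collect serum and perfuse. Expect consistent leak with negligible mortality.

This reasoning does not explain why repetition helps, which is untested. Support is limited and laboratories report mixed results, so first verify survival and higher uptake than time-matched vehicle controls in a few animals.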